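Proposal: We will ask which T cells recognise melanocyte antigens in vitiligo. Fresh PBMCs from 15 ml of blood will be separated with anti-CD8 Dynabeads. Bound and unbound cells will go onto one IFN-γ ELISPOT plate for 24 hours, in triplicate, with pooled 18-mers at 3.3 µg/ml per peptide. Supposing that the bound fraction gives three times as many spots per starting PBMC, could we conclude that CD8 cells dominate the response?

Review: The conclusion rests on comparing two populations at a single strength of stimulus. A count reflects both how many cells can respond and how well the conditions suit them, so a shared condition can favour one side.

Here it probably favours CD8 cells. They need about 3 µg/ml of an 18-mer, whereas CD4 counts at your dose can be roughly a third of those at a tenfold lower one. That evidence is thin and the cause unknown, but the effect could turn an evenly divided response into your entire threefold difference.

Keep the separation. Bead-bound CD8 cells roughly match CD4-depleted PBMCs without added presenting cells, probably by presenting peptide to one another, so you get both assays from half the blood that two depletions require. Don't swap to anti-CD4 beads as a cross-check, since capturing CD4 cells can also cost about two thirds of their spots. Use 3.3 µg/ml for bound CD8 cells and 0.33 µg/ml for the unbound fraction, and titrate both in a few responders with matched DMSO before interpreting any ratio.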